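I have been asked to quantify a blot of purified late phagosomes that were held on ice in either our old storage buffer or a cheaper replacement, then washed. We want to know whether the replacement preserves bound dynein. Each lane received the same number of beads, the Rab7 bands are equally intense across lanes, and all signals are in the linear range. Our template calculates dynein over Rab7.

Can I trust the denominator? I would worry after cholesterol extraction, which can take away about half the Rab7 and flotillin while leaving dynein bound but scattered. That fakes a doubling, even as transport declines. Reports of this are mixed, so the thing to check is Rab7 per bead in the samples at hand.

Here, equal bead numbers give equal Rab7, so its retention is 1 and the ratio tracks dynein faithfully. I will use the template, dividing dynein by Rab7 and expressing the replacement buffer's value relative to the old one's.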